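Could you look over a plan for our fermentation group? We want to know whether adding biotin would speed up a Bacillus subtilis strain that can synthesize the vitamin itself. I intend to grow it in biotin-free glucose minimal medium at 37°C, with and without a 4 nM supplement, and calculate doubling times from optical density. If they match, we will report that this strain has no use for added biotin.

Add a 30°C comparison before you report that, because the optimum can conceal a benefit. For Staphylococcus aureus JE2 in biotin-depleted Tris minimal succinate, 4 nM biotin cuts doubling time by around a third at 30°C and does nothing detectable at 37°C. Results vary from lab to lab, and the pattern is unproven for your Bacillus, so cooler growth is a starting point to check. Share one washed, dilute inoculum among triplicates with and without biotin at each temperature. Base your report on both pairs of doubling times.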